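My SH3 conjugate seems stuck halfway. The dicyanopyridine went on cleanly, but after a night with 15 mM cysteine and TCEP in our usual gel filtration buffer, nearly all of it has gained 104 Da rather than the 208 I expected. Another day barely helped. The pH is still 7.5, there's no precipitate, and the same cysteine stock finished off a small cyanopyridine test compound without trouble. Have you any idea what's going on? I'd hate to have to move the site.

My best bet is too little cysteine, possibly with too little salt. Below about 100 mM cysteine, this reaction tends to stop after one addition, so your test compound only shows that the stock is good. Salt also speeds the condensation, so check what your gel filtration buffer contains. I wouldn't move the site yet.

1. Retreat an aliquot with 0.5 M fresh cysteine, 300 mM NaCl and 10 mM TCEP, readjusted to pH 7.5, at room temperature. Check the mass at 30 minutes, which should be enough, and continue if needed. If +208 takes over, treat the rest and desalt thoroughly before adding metal.
2. Run the same reaction alongside in 6 M guanidinium chloride. If only that finishes, the protein is probably shielding the nitrile, so assemble unfolded and refold, which SH3 domains usually tolerate.

If both stall, the nitrile may have reacted with a neighbouring group. Keep the site and put a thiol-reactive DOTA tag on fresh protein.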